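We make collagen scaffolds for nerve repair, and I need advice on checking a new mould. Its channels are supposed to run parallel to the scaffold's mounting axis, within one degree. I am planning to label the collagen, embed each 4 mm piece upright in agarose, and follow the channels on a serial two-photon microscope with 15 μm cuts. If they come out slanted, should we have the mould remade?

First find out whether the images themselves slant. One degree over 4 mm is only about 70 μm. In tumours embedded in agarose and sectioned on a TissueCyte 2000, the stack creeps sideways by up to a few hundred microns, with adjacent planes still within roughly 20 μm. Scaffolds need their own check, since similar creep could condemn a good mould. Aligning on the channels would simply force them upright.

1. Mix 90 μm fluorescent agarose beads into every block, enough for a few hundred per plane. Being spheres, they have no slant of their own.
2. Locate their centres and link them between consecutive sections, keeping a subset back.
3. Fit all plane offsets together from the centre displacements, weighting by inverse variance and anchoring one plane.
4. Plot both lateral offsets, with uncertainties, against depth.

Offsets far below 70 μm need no correction. Disagreement between sides calls for a search for rotation, deformation or stitching faults. Otherwise, subtract the common shifts and check that the subset stands straight. Remake the mould only if the slant remains and a scan of an uncut scaffold shows it too.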